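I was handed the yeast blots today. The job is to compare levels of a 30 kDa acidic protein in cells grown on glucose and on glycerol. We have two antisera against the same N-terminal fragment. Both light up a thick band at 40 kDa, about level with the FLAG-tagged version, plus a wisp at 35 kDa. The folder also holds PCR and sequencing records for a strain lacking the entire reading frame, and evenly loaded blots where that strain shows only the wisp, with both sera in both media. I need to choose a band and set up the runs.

What does the identity of the thick band actually rest on? If it were only the two sera and the tagged lane, I would hesitate. Sera made against one fragment can recognize the same unrelated protein, and FLAG can hold a construct back enough to line up with it. That is how a faint, genuine band further down gets overlooked.

But the deletion strain has already tested each band for me. The gene is demonstrably gone, the lanes are evenly loaded, and the 40 kDa signal is gone too. That was done with my sera, in my organism, under both of my growth conditions. The 35 kDa wisp remains without the gene, so I can treat it as background. Running above the calculated mass is unsurprising for an acidic protein.

So I'll measure the thick band, with no need for a new antibody or an untagged construct. Tomorrow I'll run a dilution series to find the linear range. Then I'll harvest independent cultures at matched growth phase, blot both conditions together and normalize to total protein.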